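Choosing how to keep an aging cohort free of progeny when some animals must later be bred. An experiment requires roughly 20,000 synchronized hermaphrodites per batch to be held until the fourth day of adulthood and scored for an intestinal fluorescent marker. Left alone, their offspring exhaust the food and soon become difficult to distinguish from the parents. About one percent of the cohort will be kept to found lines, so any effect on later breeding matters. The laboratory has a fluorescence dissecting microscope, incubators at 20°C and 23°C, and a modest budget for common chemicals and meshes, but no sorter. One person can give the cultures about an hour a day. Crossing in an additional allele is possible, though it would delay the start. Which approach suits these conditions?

I would use a one-day FUdR pulse followed by daily mesh filtration, which is cheap and fits your hour. The pulse stops early eggs hatching and can increase progeny from day 4 matings. Filtration removes any later larvae.

1. Grow synchronized eggs at 23°C, with about 1,000 per 10 cm plate on concentrated OP50.
2. Give 25 µM FUdR from 48 to 72 hours after egg preparation, then wash onto drug-free plates. This is day 1.
3. Wash them daily in M9 containing 0.01% Triton X-100 onto 35 to 40 µm nylon mesh. Test a small batch first for adult retention.
4. Rinse the larvae through and promptly move the adults to fresh food. Never skip a day, because larger larvae stay on the mesh.
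5. Score on day 4 without azide, then put each of the roughly 200 keepers on a small food spot with three to five young males of the same strain.

Their own sperm will be nearly exhausted and some matings will fail, so select spares. The pulse's benefit is uncertain, so pilot recovery and marker expression with and without it, and use filtration alone if either suffers. Allow extra time on scoring day, since inspecting 20,000 animals will take well over an hour.

For many repeated batches, consider crossing in the auxin-inducible spe-44 degron with its TIR1 driver. About 1 mM auxin during larval growth prevents self progeny while allowing later mating. Avoid continuous FUdR, which can compromise later breeding, and the usual temperature-sensitive steriles, which generally need 25°C and can leak at 23°C.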